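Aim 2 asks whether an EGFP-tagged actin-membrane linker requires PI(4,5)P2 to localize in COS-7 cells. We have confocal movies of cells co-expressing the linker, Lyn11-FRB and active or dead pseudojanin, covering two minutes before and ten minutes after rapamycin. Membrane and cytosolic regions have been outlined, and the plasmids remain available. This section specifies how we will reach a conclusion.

The customary analysis would normalize each movie to baseline and contrast the two enzymes. That would miss any linker already displaced by Lyn11-FRB, which both arms contain. Because this effect's frequency is unknown, we will first measure expression-matched cells with and without the anchor, comparing raw values of 100 × membrane/(membrane + cytosol). A lower value with anchor makes a flat response inconclusive. Any negative result will be followed by about 14 hours of anchor-free, constitutive 5-phosphatase IV expression. Reduced localization relative to inactive enzyme will favor dependence, allowing for indirect effects.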